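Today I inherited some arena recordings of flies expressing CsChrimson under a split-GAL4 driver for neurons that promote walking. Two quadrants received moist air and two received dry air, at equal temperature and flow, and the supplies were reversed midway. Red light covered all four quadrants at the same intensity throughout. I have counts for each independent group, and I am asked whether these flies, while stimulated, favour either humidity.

What would a fly with no humidity preference score here? I would distrust zero if the choice were between lit and unlit quadrants. Empty split-GAL4 controls with the effector can be attracted to red light, so judging the valence of activation takes a comparison with that matched genotype.

In these recordings, though, the illumination is the same everywhere. However much the flies like red light, it gives them no reason to choose the moist quadrants over the dry ones. Reversing the supplies deals with fixed positional preferences. That leaves zero as the right expectation for indifference, and I can use the ordinary analysis.

I'll calculate (moist count − dry count) / total for each half of a recording and average the two, giving one number per group. Then I'll run a two-sided, one-sample t-test against zero and give the mean with its 95% confidence interval. An interval entirely above zero indicates a preference for moist air, and one entirely below indicates dry. I'll word the result as the preference these flies show during stimulation, which is what was requested.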